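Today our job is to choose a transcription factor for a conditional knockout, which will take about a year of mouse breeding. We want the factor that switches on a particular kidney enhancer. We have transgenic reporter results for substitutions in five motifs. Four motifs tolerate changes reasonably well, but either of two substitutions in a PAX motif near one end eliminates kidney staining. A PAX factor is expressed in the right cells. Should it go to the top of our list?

An enhancer can be silenced by substitutions at a site and still work when that site's whole neighborhood is deleted. A damaged local complex may disable the rest, and different substitutions can share that effect. Our ranking could therefore favor a dispensable input.

Before breeding, make two nested truncations past the PAX motif and run them beside the intact and substituted enhancers. Score the fraction of transgenic embryos expressing, along with pattern and strength. If truncation also reduces expression, PAX remains a good candidate, although neighboring sites went too.

If expression persists, invert 50–80 bp around the motif, with and without the substitution, and repeat with different breakpoints. When both versions work, local disruption is supported and PAX loses its special claim. Evidence for such rescue is thin, so we must test it here.

Don't discard PAX yet, particularly if inversion fails to rescue. Mutate adjacent sites alone and with the PAX substitution. Increased or restored expression suggests that truncation removed a repressor together with a real activator. Then choose, remembering that only editing the endogenous enhancer tests the site's role at long range.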